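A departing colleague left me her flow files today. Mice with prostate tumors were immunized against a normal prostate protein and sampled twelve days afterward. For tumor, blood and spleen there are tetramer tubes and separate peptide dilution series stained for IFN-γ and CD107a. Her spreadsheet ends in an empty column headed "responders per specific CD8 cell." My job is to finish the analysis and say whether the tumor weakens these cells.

That column assumes tetramer finds every responder. This soon after self-antigen priming, it might miss more tumor cells than IFN-γ staining does, since saturating peptide draws out even weak, low-avidity cells. Dividing would hide their defects.

I'll replace it with tetramer frequency over top-dose IFN-γ frequency, backgrounds removed, labeled "relative detection." The effect isn't established for this antigen, so I'll check whether tumors sit below one while blood stays around one. Weakening should appear as dimmer IFN-γ, less CD107a, and lower mid-dose responses once each curve is scaled to its own plateau.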